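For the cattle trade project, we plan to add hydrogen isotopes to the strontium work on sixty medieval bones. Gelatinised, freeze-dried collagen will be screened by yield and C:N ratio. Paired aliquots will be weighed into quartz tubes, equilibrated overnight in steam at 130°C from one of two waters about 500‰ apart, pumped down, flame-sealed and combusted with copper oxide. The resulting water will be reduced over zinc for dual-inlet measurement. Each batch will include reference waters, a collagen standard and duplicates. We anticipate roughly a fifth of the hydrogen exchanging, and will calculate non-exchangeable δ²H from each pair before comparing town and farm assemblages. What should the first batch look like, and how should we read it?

If a fifth of the hydrogen exchanges, waters 500‰ apart should leave our paired aliquots about 100‰ apart. What else could change that gap? Steam also reaches the quartz and any copper oxide in the tube, and water surviving pump-down will be measured with the collagen. If both partners retain the same proportion, it behaves like extra exchangeable hydrogen and largely drops out of our calculation. Unequal drying would not cancel, but should show as poor duplicates or erratic exchange fractions.

Our reference waters cannot vouch for those steps, since they test only the zinc reduction and the measurement scale. The collagen standard goes through everything, though it may take up steam differently from degraded medieval gelatin. Town and farm bones could likewise differ through burial conditions alone. That would be serious if we borrowed one exchange fraction from the standard, but each bone supplies its own, and yield and C:N screening guard against gross decay and contamination.

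We still have to assume a fractionation between steam and exchangeable hydrogen. An error of 20‰ there would move our results by about 5‰, almost equally in both assemblages if their exchange fractions are similar. It therefore seems unlikely to manufacture a contrast, although our absolute values will be less certain than our differences.

So we can go ahead as designed, with a first batch of perhaps three town and three farm bones, the reference waters, and the planned duplicates run as complete pairs for the standard and one bone from each assemblage. We should read the waters first, then the pair separations, then the corrected values. A reproducible fraction somewhat away from a fifth is acceptable, whereas erratic fractions would point to equilibration or drying. If the waters fall on scale and corrected duplicates agree within roughly 3 to 5‰, we keep those results and continue through the sixty.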